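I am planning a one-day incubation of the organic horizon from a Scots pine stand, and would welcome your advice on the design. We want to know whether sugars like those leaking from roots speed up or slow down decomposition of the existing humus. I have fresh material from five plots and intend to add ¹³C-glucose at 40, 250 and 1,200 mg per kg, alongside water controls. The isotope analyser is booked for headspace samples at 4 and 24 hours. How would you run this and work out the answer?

Keep the gas jars, but run ¹⁵N pool dilution beside them. Microbes may switch to respiring your glucose while breaking down humus for nitrogen. Humus-derived CO₂ can then drop while gross nitrogen mineralisation rises severalfold, so gas alone could give you the wrong direction. Simply tracking ammonium will not help, because uptake conceals production.

1. For every plot and treatment, including water, prepare one gas jar and three extraction jars at equal moisture.
2. Sample the gas as planned. With A as atom% ¹³C, native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).
3. Give the extraction jars their glucose or water plus 99 atom% ¹⁵NH₄Cl at about 3 mg N per kg, mixed thoroughly. More nitrogen could dampen the response.
4. Extract one jar immediately, one at 4 hours and one at 24 hours, shaking 10 g in 50 mL of 1 M KCl for an hour and filtering.
5. Diffuse the ammonium onto acid traps with MgO for about three days. Measure ammonium-N per soil mass (M) and its ¹⁵N atom% excess (E).
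6. Over time t, gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). If M does not change, use (M/t) × ln(E₀/Eₜ).
7. Subtract each plot's water control, separately for carbon and nitrogen.

If both fluxes move together, you have a stronger case for faster or slower decomposition. If native CO₂ falls while mineralisation rises, report decoupling and do not claim a slowdown.

Try your top dose beforehand, and shorten the interval if ammonium becomes too scarce to measure. Compare early and late rates too, since the equation assumes steady rates and no return of immobilised label.

The evidence for this response is narrow, and nitrogen-rich soils may show little of it, so let your dose series tell you about your stand. Extra ammonium could also come from microbial turnover or selective use of nitrogen-rich compounds, and neither flux establishes long-term carbon storage.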